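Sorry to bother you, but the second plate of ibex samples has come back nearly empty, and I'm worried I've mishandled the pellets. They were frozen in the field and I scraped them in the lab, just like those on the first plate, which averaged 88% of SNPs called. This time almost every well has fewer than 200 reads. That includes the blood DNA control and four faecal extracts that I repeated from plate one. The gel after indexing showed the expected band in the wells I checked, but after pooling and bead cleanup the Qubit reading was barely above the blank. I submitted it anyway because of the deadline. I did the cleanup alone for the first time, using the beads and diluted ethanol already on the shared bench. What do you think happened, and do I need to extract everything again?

You most likely lost the library during bead cleanup, and you shouldn't need to extract again. The blood control and previously successful extracts failed too, which points away from your pellet handling, and the gel shows you had product before pooling.

My first suspect is the shared ethanol. Diluted ethanol weakens as it stands, and a weak wash strips DNA off the beads. Next come unmixed or deteriorated beads, or too low a bead ratio, followed by overdrying or accidentally discarding the eluate.

Re-pool from the indexed plate and clean only part of it. Use freshly made 80% ethanol and trusted beads, warmed for 30 minutes and thoroughly vortexed, at plate one's ratio. Bind for five minutes, wash twice on the magnet, and dry only until the shine goes. Elute in 20 to 30 µL of 10 mM Tris, keeping every supernatant.

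Run the input, supernatant and eluate on a gel. Product in the first supernatant means binding failed, whereas product missing from both fractions suggests washing or elution. A parallel aliquot with the old ethanol would test that suspect directly.

Resubmit once you have a clear band and a Qubit reading like plate one's. If no indexed product remains, repeat indexing from the first PCR, or amplify from your extracts. Do tell the facility, as they may fit you onto another run.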